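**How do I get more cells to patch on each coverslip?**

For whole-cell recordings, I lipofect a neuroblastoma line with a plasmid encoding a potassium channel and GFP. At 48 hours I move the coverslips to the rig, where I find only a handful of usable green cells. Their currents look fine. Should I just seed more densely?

**Best answer:** Extra seeding does not directly stop transfection from triggering apoptosis, and cells lost that way float off before you reach the rig. Try pretreating for 20 minutes with 100 µM Q-VD-OPh, a broad caspase blocker, then leave it with the complexes and in any fresh medium until recording. More cells may survive, and more of the survivors may glow. Evidence across cell types is thin and rescued cells can be stressed, so compare usable cell numbers and currents with vehicle-treated coverslips. Avoid this if you study the channel's role in cell death.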